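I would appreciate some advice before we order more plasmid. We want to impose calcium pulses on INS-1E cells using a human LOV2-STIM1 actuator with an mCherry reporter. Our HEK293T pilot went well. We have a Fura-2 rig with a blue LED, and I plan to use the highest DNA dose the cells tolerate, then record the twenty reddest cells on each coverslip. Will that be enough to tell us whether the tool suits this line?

That design could make you reject a tool that works. Both the high dose and your choice of cells favor heavy expression, and an actuator relying on endogenous Orai can perform worst in the brightest cells of a β-cell line. A good HEK293T pilot does not exclude this. The evidence comes from HIT-T15 alone and the cause is unproven, so use your first experiment to find out what INS-1E does.

1. Order a second plasmid that adds human Orai1 to the actuator's transcript, and transfect the two constructs side by side at moderate doses. Supplying the matching channel should make expression level much less important. Fly Orai would need the fly actuator.
2. Drop the rule about the twenty reddest cells. Measure all positive cells in each field, down to the barely visible, whether or not they respond.
3. Keep the coverslips dark and avoid previewing Fura-2. Its ultraviolet excitation can activate LOV2 and raise calcium severalfold within half a minute. Use the very first ratio frame as the resting value, R0. For controlled pulses later, switch to a red indicator and a near-infrared reporter.
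4. Calculate R − R0 at one fixed time, starting around 100 seconds after illumination begins and adjusting to your traces. Keep exposures identical between groups.
5. For each construct, draw a scatterplot of that change against mCherry intensity. Look for a decline or a hump, and make the correlation test two-sided.
6. Draw another for R0, to see whether bright cells start with elevated calcium. Nuclear NFAT on a coverslip fixed in the dark gives an independent check on leak.
7. If responses fall with brightness for the actuator alone, check that Orai1 restores them at the bright end, and use that construct. You do not need an upward slope. If you want to preserve native channel levels, use less actuator DNA instead.

If the actuator alone works well throughout the range, you can simply keep it.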